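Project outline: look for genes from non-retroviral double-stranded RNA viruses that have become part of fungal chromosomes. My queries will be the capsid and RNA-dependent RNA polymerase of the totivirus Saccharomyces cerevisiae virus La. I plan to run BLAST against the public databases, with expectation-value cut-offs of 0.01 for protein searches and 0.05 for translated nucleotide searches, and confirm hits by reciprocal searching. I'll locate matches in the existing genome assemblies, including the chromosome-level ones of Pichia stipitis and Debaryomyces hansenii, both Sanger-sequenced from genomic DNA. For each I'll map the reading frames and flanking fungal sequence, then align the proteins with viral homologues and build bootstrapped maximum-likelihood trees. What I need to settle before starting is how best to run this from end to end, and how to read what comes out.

Consider what a viral genome experiences during library preparation. It leaves its capsid as double-stranded RNA and may accompany the DNA through extraction, but it is never reverse-transcribed and cannot be cloned as a DNA insert. A false chromosomal join would need contaminating viral cDNA plus misassembly against overlapping Sanger reads and mate pairs, which is very unlikely. Isolated short contigs and transcript-derived entries deserve more caution.

Your permissive cut-offs will admit chance matches, but reciprocal searches and alignment should remove them.

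Go ahead as planned. Search both proteins with BLASTP and TBLASTN, mask low-complexity sequence, and keep hits whose best non-self matches are totiviral or related fungal copies. Map frames, stops, frameshifts and neighbouring genes, using genetic code 12 for these two yeasts, which read CUG as serine. Check junction-spanning reads where available, then build separate capsid and polymerase trees from trimmed alignments with diverse viruses. Read matches embedded in fungal chromosomes as real integrations, with well-supported nesting among totiviruses indicating transfer from virus to fungus. Shared flanks across species suggest an ancestral insertion. Intact frames suggest function without proving it, and missing hits may simply reflect divergence.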